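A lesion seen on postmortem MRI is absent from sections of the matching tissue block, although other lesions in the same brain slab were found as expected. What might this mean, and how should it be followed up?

Most likely the sections missed the lesion. A section samples only a few microns of a block several millimetres thick, so a small lesion can lie deeper or be lost in trimming, even when its neighbours match well.

First compare vessels and sulci on the MRI, slab photograph and block to confirm the position and which face was cut. Then cut levels every 100 to 200 µm, keeping spares. If that fails, rescan the remaining fixed tissue, including the adjacent slab.

If the landmarks match, the stain may be missing the change. Try PLP for demyelination, CD68 and GFAP for glial reactions, and Perls for iron.

Finally, review the other sequences for mimics such as an air bubble, blood or a perivascular space. If nothing explains it, report it as unmatched.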